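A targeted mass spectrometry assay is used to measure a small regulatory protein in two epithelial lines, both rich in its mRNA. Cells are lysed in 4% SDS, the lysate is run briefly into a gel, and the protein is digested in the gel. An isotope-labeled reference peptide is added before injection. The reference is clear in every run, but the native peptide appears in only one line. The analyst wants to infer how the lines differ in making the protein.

The reference peptide enters after extraction, so it cannot register anything lost during lysis.

Let N be the cell equivalents analyzed, P the target per cell, r the fraction extracted, and k the downstream yield and instrument response. The signal is S = kNrP. A peak disappears whenever S falls below the detection limit, which can happen through low r as well as low P. Housekeeping proteins track N, but need not share the target's r, and even 4% SDS does not ensure that r equals one.

At steady state, P = s/d, where s is the synthesis rate and d is the rate constant for loss. Thus S = kNrs/d, and poor recovery can mimic either slow synthesis or fast degradation.

Equal pellets from one culture share N and P. If k is held constant, changing the buffer gives S₂/S₁ = r₂/r₁, which isolates recovery. Salt is worth trying because it can uncover RGC-32 on otherwise blank immunoblots and strengthen positive signals. That evidence is qualitative and covers one protein, so test your own as follows.

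1. Make 50 mM Tris-HCl pH 6.8, 4% SDS, 10% glycerol, 1 mM EDTA, 0.01% bromophenol blue and 5% β-mercaptoethanol, **with and without 300 mM NaCl**.
2. Wash growing cells of both lines twice in cold PBS, and split each into equal pellets.
3. Lyse one per buffer at about 50 µL per million cells, with identical sonication and heating.
4. Carry equal cell equivalents through gel cleanup and digestion, excising the whole protein zone. Compare native-to-reference ratios.
5. If salt gives a reproducible gain, adopt it throughout and confirm specificity by knockdown. Titrate salt and re-extract any residue, since higher r may still be below one.
6. If nothing changes, keep the original buffer and report nondetection under these conditions.

Investigate s and d only after this, if protein remains low relative to mRNA.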